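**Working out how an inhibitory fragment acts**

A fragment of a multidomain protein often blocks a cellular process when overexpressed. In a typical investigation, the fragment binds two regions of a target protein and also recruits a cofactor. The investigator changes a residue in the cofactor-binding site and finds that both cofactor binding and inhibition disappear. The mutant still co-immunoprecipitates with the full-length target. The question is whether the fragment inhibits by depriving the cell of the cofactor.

The telling detail is that the target has two binding regions. Either contact may sustain a pull-down, so the mutant could have lost the one needed for inhibition while remaining attached through the other. The first step below matters most, because it exposes this hidden loss.

1. Examine the contacts individually. Precipitate wild-type and mutant inhibitor with the complete target and with targets missing each region in turn. Verify expression. If a deletion binds wild type but not the mutant, the mutation has damaged the contact with the region that remains.
2. Perform these tests with the construct used to measure inhibition. A substitution that is selective in an isolated domain may not be selective in a longer fragment.
3. Disable each target-binding site on the inhibitor and measure inhibition again. Continued inhibition shows that the disabled site is dispensable. It does not prove cofactor sequestration, since the other site still engages the target.
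4. Shorten the inhibitor, and score each truncation for target binding, cofactor binding and inhibition. A piece that inhibits without binding cofactor argues against simple titration. A piece that binds the target without inhibiting shows that attachment is insufficient.
5. Remove the suspected region from the target and ask whether the process becomes resistant. Use a matched background with measurable baseline activity. Also test an unrelated process that uses the same machinery, to detect general disruption.

Assign the effect to cofactor binding only when each target contact survives alone. If one disappears along with the cofactor, state that either or both may be required. With only full-length binding data, state that inhibition depends on the residue and leave the mechanism unresolved.

Qualitative pull-downs from overexpressing cells demonstrate neither affinity nor direct contact. Findings with a short truncation also leave room for a cofactor contribution in the longer inhibitor, so repeat the resistance test with that construct before extending the conclusion.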